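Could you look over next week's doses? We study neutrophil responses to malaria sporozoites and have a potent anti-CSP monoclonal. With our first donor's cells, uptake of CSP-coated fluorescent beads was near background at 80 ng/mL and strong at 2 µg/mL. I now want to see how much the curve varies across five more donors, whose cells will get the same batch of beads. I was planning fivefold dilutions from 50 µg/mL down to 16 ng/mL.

Your signal arises when antibody bound to bead-coupled CSP engages neutrophil Fc receptors, so the curve reflects the target as well as the antibody. That matters when switching to live sporozoites, which potent antibodies can opsonize at a few ng/mL, well below where beads respond. Your new donors are getting the same beads, so your existing curve is the right guide.

Go ahead with 50, 10, 2, 0.4, 0.08 and 0.016 µg/mL. Keep bead numbers, volumes and washes constant, include a no-antibody well for each donor, and compare the background-subtracted curves.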